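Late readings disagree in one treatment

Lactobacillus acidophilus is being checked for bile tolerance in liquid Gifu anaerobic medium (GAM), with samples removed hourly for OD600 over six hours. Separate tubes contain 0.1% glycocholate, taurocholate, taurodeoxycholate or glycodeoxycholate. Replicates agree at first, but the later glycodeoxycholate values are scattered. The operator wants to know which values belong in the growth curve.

Tilt the tubes. GAM with 0.1% glycodeoxycholate can gel during incubation, making representative sampling impossible. If they have thickened, discard those readings, because averaging and reblanking cannot repair them. Repeat with glycodeoxycholate at 0.05%, which should permit six hours of sampling. Leave the other three salts at 0.1%, including taurodeoxycholate, which stays usable despite its shared deoxycholate core. Support for this fix is limited, so first check hourly that your own medium pipettes freely for the whole period, both with and without cells. Go lower if it still thickens.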